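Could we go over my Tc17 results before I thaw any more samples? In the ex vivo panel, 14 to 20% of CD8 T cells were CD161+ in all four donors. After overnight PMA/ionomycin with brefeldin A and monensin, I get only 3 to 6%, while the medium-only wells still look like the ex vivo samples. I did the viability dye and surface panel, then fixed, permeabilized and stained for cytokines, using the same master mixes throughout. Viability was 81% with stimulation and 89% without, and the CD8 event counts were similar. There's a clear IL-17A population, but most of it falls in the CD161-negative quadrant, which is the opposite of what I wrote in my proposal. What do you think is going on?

Most likely your cells are losing surface CD161 during stimulation, apparently by internalizing it, so IL-17A producers that started out CD161+ now read as negative. Adding anti-CD161 after permeabilization should recover at least some of them. These results don't overturn your proposal.

The medium-only wells keep their CD161 with the same master mixes, which argues against an antibody or fixation problem. Some selective death is possible, since CD161-bright CD8 cells are mostly MAIT cells and are prone to activation-induced apoptosis. Your modest viability drop and similar CD8 counts make it less likely to be the whole explanation, although event counts only help if you acquired comparable volumes.

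Before thawing more study samples, I'd run one pilot on spare cells:

- Split stimulated and unstimulated cells, and stain CD161 either before fixation or with the cytokine antibodies in permeabilization buffer for 30 minutes at 4°C. Clone DX12 works after Foxp3 buffers, but validate other combinations. Set the gate with a permeabilized fluorescence-minus-one control. The two orders should roughly agree in unstimulated cells.
- Since recovery may be incomplete, compare zero, two, four and six hours with overnight stimulation, using about 25 ng/mL PMA, 1 µg/mL ionomycin and 5 µg/mL brefeldin A. Four to five hours is usually enough for IL-17A, and you don't need monensin as well.
- Include matched wells with transport inhibitors alone, if your medium controls lacked them, since prolonged exposure can itself reduce surface markers.
- Add Vα7.2 and counting beads. Stable Vα7.2+ numbers with fading CD161 support downregulation. Falling numbers suggest death, though the TCR also dims with stimulation.

If staining after permeabilization brings the CD161+ frequency near its unstimulated value, adopt it and report combined surface and intracellular CD161. If it stays low, also use the shortest stimulation that gives clear IL-17A. Failing that, sort CD161+ and CD161-negative CD8 cells first and stimulate them separately. That is also the most direct test of your hypothesis, since it establishes which cells expressed CD161 before activation.

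For these four donors, you can keep the ex vivo CD161 frequencies and total IL-17A+ percentages of CD8 cells, but don't interpret the CD161 split or pool them with shorter stimulations. I'd keep Vα7.2 in the final panel, because many blood Tc17 cells are MAIT cells and you will want to distinguish them from conventional ones.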